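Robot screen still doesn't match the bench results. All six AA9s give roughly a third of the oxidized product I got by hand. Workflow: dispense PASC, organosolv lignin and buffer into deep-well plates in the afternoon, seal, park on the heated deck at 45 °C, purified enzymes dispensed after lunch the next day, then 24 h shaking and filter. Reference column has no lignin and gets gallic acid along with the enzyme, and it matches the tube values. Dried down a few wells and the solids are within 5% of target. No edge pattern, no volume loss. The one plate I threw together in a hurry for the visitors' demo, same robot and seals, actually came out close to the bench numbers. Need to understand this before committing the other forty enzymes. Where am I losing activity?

Most likely you are losing it in the overnight hold, before the enzyme arrives. The lignin spends about 20 hours with the PASC in aerated buffer at 45 °C, and a long warm soak can lower the yield even with nothing removed. Lignin appears to reduce the LPMO through small soluble phenolics, which may oxidize while waiting and which the solid does not seem to replace readily. That fits all six enzymes dropping together, the reference column working with fresh gallic acid, and the demo plate working, assuming that rushed plate skipped the overnight wait.

The effect is not seen in every setup and its mechanism is uncertain, so test it on one plate with one or two enzymes in triplicate. Compare lignin and PASC parked as usual, PASC parked alone with lignin added alongside the enzyme, and everything freshly mixed. Add a parked set that gets 1 mM gallic acid with the enzyme, plus no-enzyme controls, and run your bench tubes from the same stocks. Sample at about 4 and 24 hours after enzyme addition.

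If fresh lignin restores the yield, the hold is responsible, and rescue by gallic acid points to lost reducing power. If fresh lignin works but gallic acid fails to rescue the parked wells, the warm hold is more likely releasing inhibitors or letting lignin coat the PASC. Adding lignin last fixes those too. Only if the entirely fresh wells stay low would I look at oxygen transfer, by reducing the fill volume or shaking faster.

For the screen, combine PASC, lignin and enzyme in one session. Give the PASC and buffer a fixed warm-up of 15 to 30 minutes, then dispense freshly suspended lignin from a stirred reservoir just before the enzyme. If you need to prepare plates the day before, put in only PASC and buffer and keep them sealed at 4 °C. Keep the lignin dry until use and don't prewash it, since soaking and washing strips out the soluble phenolics. Once the test matches the bench, go ahead with the other forty, including one known AA9 with lignin on every plate, because the gallic acid column cannot detect this failure.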